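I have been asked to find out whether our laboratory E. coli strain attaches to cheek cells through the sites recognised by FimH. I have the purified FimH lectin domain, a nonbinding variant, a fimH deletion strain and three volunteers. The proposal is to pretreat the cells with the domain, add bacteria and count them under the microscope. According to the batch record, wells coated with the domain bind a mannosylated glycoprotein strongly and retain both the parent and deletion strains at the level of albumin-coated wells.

Can I trust the adhesin's own domain as a blocker here? That choice can fail when an adhesin binds to itself. Domain left on the host cell may then catch the matching adhesin on bacteria, replacing the attachment sites it has covered. Counts stay flat, clumps appear, and a different protein that shares the ligand is needed.

For that to happen, the anchored domain has to capture bacteria. The batch record already answers this. Our domain is active when immobilised, yet it holds the parent strain no better than albumin does. I will go ahead with the proposal.

1. I will grow both strains in static broth, as usual for type 1 fimbriae, and adjust them to the same density in phosphate-buffered saline.
2. I will wash each volunteer's cells and split them among buffer, lectin domain and nonbinding variant, so that every comparison stays within one person.
3. Both proteins will start at 6 µM for 40 minutes at room temperature, followed by a wash.
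4. I will add the parent strain for one hour at 37 °C. An extra portion of buffer-treated cells will receive the deletion strain to show background attachment.
5. After washing, fixing and staining, I will have the slides coded and count bacteria on at least ten cells per condition from each volunteer.
6. For each person, I will calculate 100 × treated mean / buffer mean, then summarise the three values.

If the lectin domain brings attachment down towards the deletion strain's level and the variant does not, I will conclude that the bacteria use sites recognised by FimH. That will not single out one glycoprotein, since many carry mannose. If nothing changes, I will check that my aliquot is still active and try a concentration series, because I may simply have left too many sites uncovered.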